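This method is for measuring the cold sensitivity that remains in skin-nerve recordings after a transducer is deleted. The usual approach, finding units mechanically and then cooling each, can understate it. In ex vivo saphenous preparations from adult TRPM8 knockout mice, it can miss a class of mechanosensitive C-fibers that fire about three times as many spikes as ordinary cold responders. These fibers activate near 32°C, roughly 8°C warmer than the others, and adapt quickly.

A bath at 30–32°C might mask them by leaving them adapted before cooling starts. Alternatively, they might be rare enough to escape a mechanical sample by chance.

To check for missed fibers, run a mechanical search and a non-contact ice search on the same knockout filaments at 33–35°C. Cool each strong, adapting unit from both 34°C and 30°C in counterbalanced order. If the strong response disappears from the cooler start, redo any prevalence sample taken at that baseline.

One way to search with ice is to increase the bath flow and split filaments until each shows C-fiber activity and one to five mechanical receptive fields, using these to set the gain. Pass a 1 cm³ ice cube slowly just above the corium without touching it, watching for immediate, brisk firing. Isolate each spot with a ring, confirm a single unit, cool it from baseline to about 7°C over 60 seconds and test its mechanical sensitivity.

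Count more than three spikes as a response. Compare spike count, peak rate, threshold and the share of spikes fired in seconds 16–60. Expect that share to be about a quarter in the adapting class and over half in ordinary responders.

Calculate the percentage of responders from the mechanical sample alone, recognizing that it may run low. Report ice results separately, as positive filaments per filament tested, and match baseline and search effort before comparing genotypes.

The miss is known for saphenous C-fibers of TRPM8 knockouts. In TRPM8/TRPA1 double knockouts, ice finds cold-sensitive fields that lack this pattern, which does not establish that the class requires TRPA1. For other nerves or deletions, take the cheap precaution of passing ice over filaments you are already recording, and run the check before committing to a full second survey.

A mechanical search alone suits questions about ordinary cold nociceptors, and is probably adequate for mechanosensitive fibers at the tested baseline if ice adds none after about 100 filaments. For conclusions about total residual sensitivity, run the check by default. If ice reveals extra fibers, first try keeping both searches at 33–35°C in every genotype.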